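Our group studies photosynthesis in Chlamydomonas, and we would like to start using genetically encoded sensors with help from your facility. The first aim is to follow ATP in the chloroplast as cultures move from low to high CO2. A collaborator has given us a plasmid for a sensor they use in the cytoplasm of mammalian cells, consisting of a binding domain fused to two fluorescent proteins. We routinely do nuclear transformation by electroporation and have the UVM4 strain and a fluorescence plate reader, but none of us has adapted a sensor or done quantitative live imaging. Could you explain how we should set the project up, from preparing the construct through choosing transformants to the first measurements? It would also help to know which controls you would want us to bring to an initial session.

Start by having the sensor resynthesized, as mammalian constructs usually express poorly in Chlamydomonas. Use Chlamydomonas codons, RBCS2 introns roughly every 500 bases, the PSAD promoter and chloroplast transit peptide, and paromomycin resistance. First confirm that it responds to roughly millimolar ATP at your growth temperature, since mammalian versions can saturate in cooler cells. If it has a flexible linker well over 30 residues, also order a version trimmed to about 30, as long linkers can prevent chloroplast targeting. That may not hold for your sensor, so compare both for localization and ATP response. Order a non-binding version with matching linkers too, because stromal pH rises from about 7 to 8 in light and can mimic an ATP signal.

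Electroporate UVM4, select on 10 µg/ml paromomycin and screen about 96 colonies per construct, normalizing fluorescence to chlorophyll. Keep three bright, normally growing lines, confirming full-length protein by anti-GFP blot and chloroplast localization by confocal.

For measurements, grow cells in minimal medium, since acetate alters their CO2 response, and acclimate them to air for a day. Record a baseline ratio of the two channels, then switch to 2 to 5% CO2 in well-buffered medium under constant light. Plate readers leave cells in darkness, so use yours for screening and an illuminated, perfused microscope chamber for kinetics.

Please bring untransformed UVM4 for background subtraction, the non-binding lines and the sensor lines, all grown together. We'd start with an air-only run and ATP depletion using darkness plus respiratory inhibitors, which should change the sensor's ratio much more than the control's.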